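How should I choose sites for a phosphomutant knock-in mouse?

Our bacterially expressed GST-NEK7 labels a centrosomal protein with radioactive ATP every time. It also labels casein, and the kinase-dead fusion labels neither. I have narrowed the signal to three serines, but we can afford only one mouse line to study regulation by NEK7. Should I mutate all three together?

Best answer: Before ordering mice, find out whether NEK7 labels those serines without GST. A fusion preparation can acquire extra substrates while treating casein normally, and a dead mutant loses genuine and tag-enabled activity alike.

Cleave half a batch, remove the GST and protease, and mock-treat the rest. Assay both on your protein and casein at equal enzyme molarity, within the linear range. Compare the background-corrected ratios of candidate to casein signal. Similar ratios support going ahead. If only casein labelling survives cleavage, your data do not justify any of those mutations.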